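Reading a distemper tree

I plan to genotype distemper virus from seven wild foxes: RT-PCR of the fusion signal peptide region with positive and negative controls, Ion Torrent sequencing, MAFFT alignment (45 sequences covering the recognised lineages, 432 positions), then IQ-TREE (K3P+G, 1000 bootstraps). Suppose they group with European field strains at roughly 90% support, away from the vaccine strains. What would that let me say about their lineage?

You could say that the foxes carried wild-type distemper virus belonging to the same lineage as those European reference strains, and that it was not vaccine-derived.

An alignment of 432 positions may seem short for that claim, but what matters is how many positions vary. The fusion signal peptide region is among the most variable parts of the distemper genome. Lineages differ there by very roughly 10% or more, which provides dozens of differences, ample for separating European field viruses from vaccine strains. If the fragment held too little information, you would expect poorly resolved reference lineages and weak support for your group. About 90% support, with the recognised lineages represented, indicates a consistent signal across sites. Longer sequences would matter for tracing transmission between individual foxes, but lineage assignment does not need them.

Name the lineage after the references in that clade, and report that the assignment rests on the fusion signal peptide region, giving the model and bootstrap value.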